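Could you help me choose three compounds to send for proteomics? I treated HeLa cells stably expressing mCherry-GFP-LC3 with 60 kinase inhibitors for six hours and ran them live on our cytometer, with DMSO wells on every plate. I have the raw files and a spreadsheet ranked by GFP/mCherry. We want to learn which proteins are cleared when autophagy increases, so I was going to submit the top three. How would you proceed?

Rebuild the ranking first. Acid quenches GFP, but lysosomes also digest mCherry, which can fall almost as far within six hours. Your ratio may therefore bury the compounds that best drive clearance and promote those that merely deliver LC3 to lysosomes.

1. Inspect mCherry alone in your existing files. Labs report mixed results, so check whether yours falls.
2. Unless it is stable throughout, repeat the treatments alongside cells expressing mCherry-GFP without LC3.
3. For each line and channel, calculate F = treated median / same-plate DMSO median. Remove nonspecific changes with R = F(LC3 line) / F(control line).
4. Plot autolysosome formation, 1 − R(GFP), against degradation, 1 − R(mCherry). Set thresholds from DMSO variation across at least three independent experiments.
5. Shortlist by formation, then favour compounds that also increase degradation, since your proteomics depends on proteins actually disappearing.
6. Titrate those compounds, because the best dose for formation may add no degradation.

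Before submitting samples, confirm that bafilomycin A1 largely prevents both losses, and immunoblot LC3 with and without it.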